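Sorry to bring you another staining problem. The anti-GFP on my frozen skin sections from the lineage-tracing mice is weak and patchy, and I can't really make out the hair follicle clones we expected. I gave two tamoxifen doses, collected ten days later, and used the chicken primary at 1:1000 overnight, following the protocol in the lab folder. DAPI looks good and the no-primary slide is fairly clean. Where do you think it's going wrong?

My first suspect is fixation, since your antibody conditions are standard. If the skin was frozen unfixed, soluble GFP leaks out as sections thaw, leaving weak, patchy staining despite good DAPI. Fix fresh skin flat in 4% PFA for about two hours at 4°C, sink it in 30% sucrose overnight, then embed. For existing unfixed blocks, putting sections into PFA immediately after cutting may rescue some signal.

Next is low recombination, which gives a few crisp, bright cells rather than faint smears. Clones may also be only a few cells at ten days if the follicles stayed in telogen. Check the genotypes and that the tamoxifen dissolved fully, then consider five daily doses of about 75 mg/kg, bearing in mind that denser labelling can merge clones.

The quickest test is to stain known GFP-positive fixed tissue alongside your skin and a Cre-negative section, at 1:500 and 1:1000 with 0.3% Triton. If the positive control is weak too, replace the secondary and primary aliquots. If it's bright, the problem lies in your tissue preparation or induction. Ignore glowing hair shafts, which are autofluorescent.

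Thin sections also catch only fragments of clones, so cut 30 to 50 µm along the follicles, or use tail epidermal whole mounts if your driver labels there.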